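A cell biologist who finds the transcription factor c-Jun in purified mitochondria will naturally assume that nuclei have contaminated them. In some human cells, however, c-Jun lives in mitochondria too. Further spins just lose material. It takes a different marker, histone H3, to judge purity.

A mouse geneticist likewise trusts γGT-Cre to delete genes in the kidney, especially when a leg bone tests negative. Yet it can also act in the spine, possibly causing deformities that get blamed on the kidney. In both cases, a reputation for specificity extends to places that the usual checks never reach.

Now take a problem from a culture collection.

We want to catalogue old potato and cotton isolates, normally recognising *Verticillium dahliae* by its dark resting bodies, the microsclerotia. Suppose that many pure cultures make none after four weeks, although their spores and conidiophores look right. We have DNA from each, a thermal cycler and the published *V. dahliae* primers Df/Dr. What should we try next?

You will be tempted to let the primers decide, which again entrusts identity to a single signal. The band corresponds to c-Jun, and the other fungi of these crops to the unexamined spine. If any respond, they enter the catalogue under a false name, and repeating the PCR helps no more than another spin.

The analogy can't tell you which fungi respond. You have to know that *Gibellulopsis nigrescens*, a lookalike from the same hosts, can give the same 490 bp band, as can *V. isaacii* and *V. longisporum* A1/D1. The reason hasn't been established.

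So a positive is only presumptive. Go on to sequence ITS with the universal primers ITS1/ITS4. Place each read in a bootstrapped tree of authenticated *Verticillium* references, rooted on *Gibellulopsis*, since the top database hit can mislead. Enter *V. dahliae* only if the read groups with that species and a properly controlled A1f/A1r test for *V. longisporum* is negative.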